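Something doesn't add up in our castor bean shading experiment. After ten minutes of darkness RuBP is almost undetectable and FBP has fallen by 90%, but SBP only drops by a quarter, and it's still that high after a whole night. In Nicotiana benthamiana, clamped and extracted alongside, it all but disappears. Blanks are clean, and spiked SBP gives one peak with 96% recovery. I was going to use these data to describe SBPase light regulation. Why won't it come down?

Most likely, much of your castor "SBP" is outside the Calvin cycle, either another compound that co-elutes with it or an inactive SBP pool. Cassava and maize can carry such a background, though it needs confirming in castor. RuBP and FBP show that darkening and quenching worked, and a floor that lasts overnight suggests a constant background. Clean blanks and good recovery can't exclude that, and a co-eluting compound still gives one peak when spiked.

The quickest test is to compare two or three fragment ion ratios in the standard and in light and dark castor extracts. A mismatch that is greatest in the dark indicates interference. Include a fragment that retains carbon, since m/z 79 and 97 are unselective. Then check accurate mass and run the dark extract with a shallower gradient or, better, on anion exchange, which may separate isomers. If the peak splits, requantify with that method.

If it behaves as authentic SBP throughout, castor may have an indistinguishable isomer, a protein-bound or non-stromal pool, or stromal SBP stranded when SBPase switches off. Run a 13CO2 time course out to 60 minutes in the light. SBP that was merely stranded should label like S7P, whereas an inactive pool or unrelated compound stays largely unlabelled. Estimate the active fraction as one minus the fully unlabelled fraction at the plateau, assuming the active pool turns over completely, and report both total and corrected SBP.

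Hold off interpreting the castor SBP values, and don't simply subtract the overnight level. For light regulation, measure initial versus DTT-activated SBPase activity in rapidly prepared light and dark extracts. That gives you direct evidence whatever the peak turns out to be.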